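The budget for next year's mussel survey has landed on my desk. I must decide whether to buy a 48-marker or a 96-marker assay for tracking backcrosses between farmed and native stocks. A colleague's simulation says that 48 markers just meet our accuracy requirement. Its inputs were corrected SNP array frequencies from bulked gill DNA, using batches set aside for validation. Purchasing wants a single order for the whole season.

That narrow pass worries me. Bulked DNA, validation batches included, can inflate Fst and make too few markers look sufficient.

I'll have some of those mussels typed singly and compare panel Fst both ways against one reference. Then I'll reset fixed frequencies to 0.025 or 0.975 and replace each f with the first Beta(kf, k(1 − f)) draw closer to the opposite stock, reducing k from 200 until the measured excess is gone.

I'll order whichever assay still passes, preferring the smaller. This safeguard has only simulation behind it, so I'll also budget for testing known crosses.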